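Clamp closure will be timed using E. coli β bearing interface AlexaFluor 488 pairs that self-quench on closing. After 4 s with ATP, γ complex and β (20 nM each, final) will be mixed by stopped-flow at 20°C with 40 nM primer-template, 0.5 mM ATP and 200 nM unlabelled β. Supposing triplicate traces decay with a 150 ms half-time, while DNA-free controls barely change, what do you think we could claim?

The paired dyes quench each other when the β interface is shut and brighten when it opens. During the 4 s preincubation, ATP-bound γ complex binds and opens the clamp, building up the bright state. Primer-template then triggers ATP hydrolysis and closure around DNA, so fluorescence falls. The tenfold excess of unlabelled β captures loaders as they become free, largely preventing them from reopening labelled clamps and making this essentially a single turnover.

Rapid flow might conceivably disturb the open complex and let clamps shut without loading. However, the DNA-free controls experience the same flow and barely change. Mixing is also over within a few milliseconds, whereas the signal develops over hundreds. A mixing disturbance therefore does not explain this decay. The same controls show that spontaneous clamp dissociation and photobleaching contribute little over the recording period.

You can claim that primer-template triggers closure of the preopened β clamp with a half-time of about 150 ms at 20°C under these conditions. If the traces are well described by a single exponential, the observed rate constant is ln 2 divided by 0.15 s, or about 4.6 per second. DNA-triggered closure is much faster than any net closure in the absence of DNA, as expected for a loader that holds the ring open until it meets a suitable primer-template junction.

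Because the clock starts on addition of DNA, that rate describes the whole path from DNA binding through to the closed ring, and the final closing motion may itself be faster. Report it as the observed closing rate at 40 nM primer-template, give the mean and spread of the three fits, and plot the DNA-free trace on the same axes.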